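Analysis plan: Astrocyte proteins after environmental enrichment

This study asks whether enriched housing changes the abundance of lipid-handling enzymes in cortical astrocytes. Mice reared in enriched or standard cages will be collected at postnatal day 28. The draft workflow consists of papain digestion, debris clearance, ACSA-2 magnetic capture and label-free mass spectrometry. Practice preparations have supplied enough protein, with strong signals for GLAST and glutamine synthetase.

Each protein intensity sums contributions from all captured cells, and here about a third could be oligodendroglia, which survive debris clearance and probably bind ACSA-2 beads. We will therefore first incubate suspensions with anti-O4 beads for 15 minutes at 2–8°C, wash, and run a magnetic column. Only its flow-through and washes will receive ACSA-2 beads. We expect astrocyte purity to rise from roughly 60% to 85%. Because evidence for those figures is limited, we will stain split pilot samples for ACSA-2 and O4 in both housing groups before interpreting protein differences.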